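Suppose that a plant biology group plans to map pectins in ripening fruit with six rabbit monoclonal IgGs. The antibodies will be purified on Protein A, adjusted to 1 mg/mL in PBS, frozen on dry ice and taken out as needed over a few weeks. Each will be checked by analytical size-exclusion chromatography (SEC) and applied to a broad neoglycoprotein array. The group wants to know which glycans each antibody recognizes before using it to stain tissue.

The most important decision comes before the first freeze. Freezing IgG in plain PBS can create false array signals that look selective and grow with each thaw. The analytical SEC trace can remain normal, so the group should protect the antibodies and judge their quality on the array itself.

First, neutralize each Protein A eluate promptly. Even five minutes at pH 2.5 can create false signals, so follow elution with preparative SEC to obtain clean starting material. Measure the concentration and reserve an unfrozen portion, along with a little plain material for test freezing.

Second, mix four volumes of the remaining antibody with one volume of 1 M trehalose. This gives 0.2 M trehalose and turns a 1 mg/mL stock into 0.8 mg/mL. Alternatively, mix nine volumes with one of 10% bovine serum albumin (BSA), giving 1% BSA and 0.9 mg/mL antibody. Both reduce the artifacts, but choose trehalose if absorbance readings, SEC or labeling will follow. Store single-use aliquots at −80 °C.

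Third, array unfrozen, plain-frozen and stabilizer-frozen portions at equal concentrations, using as many thaws as the samples will really undergo. Treat a protein-specific control IgG the same way. Watch dinitrophenylated BSA (DNP-BSA) and the α2-8, α2-4-linked Kdo trisaccharide. Acid can also produce binding to these, to a highly charged glycosaminoglycan and to Galα1–4Gal on the carboxyethylthioethyl linker. Other arrays may have different vulnerable spots. Distrust binding to one of these when close relatives, or the same glycan on another linker, stay dark.

Finally, act on the comparison. If only plain freezing adds signals, keep the stabilizer and flag those spots. If they also appear with stabilizer, switch stabilizers or avoid freezing. If suspect signals precede freezing, repurify by preparative SEC and retest. If all portions are clean, plain freezing suits that antibody. Choose the staining reagents from the profiles of samples that pass.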